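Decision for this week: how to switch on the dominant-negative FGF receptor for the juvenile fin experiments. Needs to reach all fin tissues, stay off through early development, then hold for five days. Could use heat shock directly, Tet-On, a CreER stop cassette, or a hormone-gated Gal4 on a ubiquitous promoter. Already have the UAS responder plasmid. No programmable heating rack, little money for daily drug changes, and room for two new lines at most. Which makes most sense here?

Use heat shock, ideally by importing the established hsp70l:dnfgfr1-EGFP line. It takes one line slot, needs no drugs, expresses broadly in the fin, and is well proven for blocking regeneration. Expression comes in pulses, but one shock a day is the standard way to maintain the block.

You don't need a programmable rack. An aquarium heater on a plug timer in a small aerated tank will do. Ramp from about 27°C to 37 or 38°C, hold for an hour and let it cool, checking the profile without fish first. Start a few hours before amputation, if you are cutting, and confirm GFP in the fins each day. Use heterozygotes, with heat-shocked negative siblings and unshocked carriers as controls, and rear them at 26 to 28°C to limit leak.

CreER is the fallback if heat confounds your readout or expression must be continuous. It needs only brief drug treatment, but takes both slots, is irreversible and often recombines patchily in juveniles. Tet-On and hormone-gated Gal4 both need continued dosing, and owning the UAS plasmid saves little when you would still have to raise lines and risk UAS silencing.

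Request the fish this week. If importing is impossible, move your receptor insert behind hsp70l in a Tol2 vector and screen several founders' offspring for even fin induction.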